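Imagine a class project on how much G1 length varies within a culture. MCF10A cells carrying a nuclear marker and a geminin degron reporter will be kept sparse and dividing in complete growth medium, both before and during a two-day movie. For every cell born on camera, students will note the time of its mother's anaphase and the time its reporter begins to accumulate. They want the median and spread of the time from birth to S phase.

Question 1. What does the start of accumulation mark, and when can it mislead as a sign of S phase?

It marks APC/C-Cdh1 inactivation. In MCF10A cells going through their first cycle after mitogen starvation, median EdU incorporation becomes detectable roughly an hour after this point. That is why work on cells leaving quiescence calls for checking the reporter against an EdU pulse.

Question 2. Does that concern apply to this project?

It does not. These cells have mitogens throughout, and each is followed from a division in a growing culture. In cycling cells, reporter onset and the start of DNA synthesis roughly coincide. Borrowing the offset from starved cells would wrongly lengthen every G1 by an hour.

Question 3. How should the students calculate their answer?

They should apply one onset rule to all traces and compute G1 length as onset time minus anaphase time, noting any cells that never reach onset. They should then report the median and interquartile range, treating onset as S-phase entry with no adjustment.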